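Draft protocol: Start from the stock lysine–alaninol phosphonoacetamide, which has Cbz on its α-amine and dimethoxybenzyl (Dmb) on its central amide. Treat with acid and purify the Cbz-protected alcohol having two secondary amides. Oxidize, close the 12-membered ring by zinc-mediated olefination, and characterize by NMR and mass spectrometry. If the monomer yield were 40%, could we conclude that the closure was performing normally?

Comments: Mistaking dimer for product is a common concern, but your mass measurement covers it. The starting material does have a bulky group beside the future electrophile, and such neighbours can deny an incoming nucleophile access. Central Dmb can prevent this very closure, probably sterically, which is why Dmb intended to assist it goes on the lysine ε-nitrogen before phosphonoacetylation.

To interfere, though, the group must be present during cyclization. Your purified alcohol has two secondary amides, so Dmb is already gone. Such precursors give roughly 20–60%, and 40% would be ordinary. Proceed as drafted:

1. Oxidize with periodinane (1.2 equivalents) for 90 minutes, and wash with thiosulfate and bicarbonate.
2. Add the aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, reaching 5 mM.
3. Stir overnight and isolate the monomer.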